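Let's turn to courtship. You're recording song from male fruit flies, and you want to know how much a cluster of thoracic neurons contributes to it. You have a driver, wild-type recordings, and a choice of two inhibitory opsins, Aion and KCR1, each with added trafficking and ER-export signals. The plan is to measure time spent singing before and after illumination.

Wouldn't more opsin always be better? Well, strong expression sometimes disrupts behavior in darkness. A poor singer can still get worse under light, so you'd miss the damage.

Aion with these signals carries that risk at 20xUAS, so begin at 5xUAS. That suffices in one larval neuron type, and you'll need to verify it here. For KCR1, begin with its validated 20xUAS lines.

Whichever you pick, first record unlit, retinal-fed males alongside driver-only and effector-only males. If their song differs, eliminate stray light and reset Aion with amber light. If it still differs, turn expression down.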